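Seeing several antibodies light up one strong band on a blot, a hurried observer would call it the target. They may all be binding another protein, probably through overlapping recognition regions. Removing the target and seeing which band fades is more informative.

Similarly, two crosslinking surveys of a protein's sites on DNA can share omissions, possibly because machinery at gene starts obstructs both. Mutating a suspected site tests it by another route. In each case, useful confirmation must escape the first method's weakness.

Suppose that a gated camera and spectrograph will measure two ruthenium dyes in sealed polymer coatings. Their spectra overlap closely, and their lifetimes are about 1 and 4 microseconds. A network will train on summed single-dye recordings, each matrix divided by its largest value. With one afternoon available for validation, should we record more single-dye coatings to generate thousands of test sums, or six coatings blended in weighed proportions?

The first option reuses the construction behind the training data, and a reused construction carries its errors into the test. Thousands of sums amount to another overlapping antibody or another crosslinking survey. For dyes in solution, one scale factor per matrix permits large, unnoticed biases, probably because networks learn slight spectral differences that real mixtures do not retain. Coatings may behave likewise, leaving either dye underestimated despite an excellent score.

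Choose the weighed blends, and use them to compare the planned network with a revised one. For the revision, sum the references, exclude dim channels with a fixed mask, and divide every remaining channel's decay by its own peak. Process the blends the same way. If spectral mismatch is causing bias, the revised network should come closer to the weighed proportions.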